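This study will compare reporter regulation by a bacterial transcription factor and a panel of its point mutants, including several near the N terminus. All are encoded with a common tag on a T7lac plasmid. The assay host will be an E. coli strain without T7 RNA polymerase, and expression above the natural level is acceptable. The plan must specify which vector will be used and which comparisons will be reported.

Vector choice will follow a pilot immunoblot. In strain U65, which has no T7 polymerase, a modified pRSFDuet-1 supplies RutR above native levels according to IPTG dose. Since our system need not behave alike, we will presume neither silence nor useful expression.

Cultures at 0, 3, 10, 100 and 1000 µM IPTG will be harvested at OD600 0.6 and blotted beside empty vector, with signals divided by total lane protein. A suitable level, adjustable or constant, will mean retaining the plasmid. Absent, insufficient or uniformly excessive protein will prompt a change of promoter or vector.

Every mutant will also be blotted. In the U65 system, substitutions at RutR positions 7 and 11 reduce abundance, and a similar loss here could be mistaken for impaired function. For unequal pairs, we will hold the weaker construct at 1 mM IPTG and seek a match with the stronger at 0, 3, 5, 10 and 15 µM.

Empty-vector reporter controls will accompany each assay dose. We will report activity comparisons only between proteins of similar abundance.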